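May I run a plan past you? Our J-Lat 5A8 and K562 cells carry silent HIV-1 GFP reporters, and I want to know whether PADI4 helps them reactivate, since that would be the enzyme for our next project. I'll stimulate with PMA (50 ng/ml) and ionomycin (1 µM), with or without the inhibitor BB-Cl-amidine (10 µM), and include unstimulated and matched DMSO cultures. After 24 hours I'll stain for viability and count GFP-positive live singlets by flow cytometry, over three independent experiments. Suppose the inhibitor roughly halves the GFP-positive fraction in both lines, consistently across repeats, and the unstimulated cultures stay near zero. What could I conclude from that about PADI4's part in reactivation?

If a PADI4 project built on this result later failed, the likeliest faulty step would be equating BB-Cl-amidine treatment with loss of PADI4. The compound is a covalent pan-PAD inhibitor that also blocks PADI2, which can citrullinate histones and regulate transcription. At 10 µM, no useful isoform selectivity should be expected. If PADI2 supported reactivation, the DMSO controls, unstimulated cultures and repeats would all look exactly the same. Agreement between the two lines would not help, because both could share the same alternative target.

A second route is cellular stress. The compound has a reactive chloroacetamidine group and can be cytotoxic at low micromolar concentrations, so 10 µM for 24 hours could readily impair signalling or GFP synthesis enough to halve the positive fraction. A viability dye excludes cells with broken membranes but retains stressed and early apoptotic ones. This is a substantial possibility at the planned dose.

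The result would therefore show that BB-Cl-amidine reduces induced reporter expression. It would be compatible with PAD involvement, but would not identify PADI4 or justify choosing it for the next project. First confirm which PADs each line expresses, then knock out PADI4 and PADI2 separately, and compare the PADI4-selective inhibitor GSK484 with its inactive control GSK106. Track histone citrullination, absolute live-cell counts and an unrelated induced response, such as CD69 in J-Lat. Reduced reactivation after PADI4 loss, rescued by wild-type but not catalytically dead enzyme, would establish its role. Undiminished drug suppression in the knockout would point to another target.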